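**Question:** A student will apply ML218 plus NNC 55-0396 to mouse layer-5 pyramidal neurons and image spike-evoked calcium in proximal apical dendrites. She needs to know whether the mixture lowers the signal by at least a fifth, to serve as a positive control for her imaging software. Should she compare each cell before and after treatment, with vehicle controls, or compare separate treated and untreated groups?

**Model answer:** Both designs measure a blocker's effect by difference, which pools direct and indirect actions. That causes error when the total is attributed to one target. These T-type blockers can shrink the dendritic spike, so lost calcium need not be T-type influx. Laboratories' findings differ, and anyone claiming a channel's share should check the local spike.

This student, though, needs only a smaller signal. Calcium lost through a smaller spike tests her software just as well as calcium lost through blocked channels.

She should use the paired design, which controls for differences between cells, calculate 1 − drug/control, and report the mixture's net effect. No voltage recording is needed.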